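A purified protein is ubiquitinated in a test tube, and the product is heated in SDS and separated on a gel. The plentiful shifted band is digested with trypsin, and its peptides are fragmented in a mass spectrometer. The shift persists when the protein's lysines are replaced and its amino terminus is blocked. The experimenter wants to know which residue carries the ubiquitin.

Trypsin trims attached ubiquitin to diglycine, adding 114.0429 Da whatever the acceptor. A peptide of unmodified mass M therefore appears at m/z = (M + 114.0429 + 1.00728z)/z. The added amine makes charges three and four worth including.

The amount reaching the detector is the starting amount multiplied by the fraction retained at each step. Heat and mildly alkaline digestion lower those fractions for esters, but detection requires only that the product exceed a threshold. Dismissing cysteine thioesters thus confuses partial loss with total loss. With plentiful conjugate, search cysteine alongside serine, threonine and lysine. Exclude thiol reductants, which cleave thioesters, and iodoacetamide, which can mimic diglycine.

The fractions are unmeasured and the evidence is limited, so process a charged E2 and its active-site serine mutant as known positives, with ATP-free negatives.

The same multiplication can push scarce material below threshold. Denature it in SDS at room temperature, and consider Arg-C Ultra plus Lys-C for 3 hours at pH 5 and 37 °C, checking this unproven option on the standards. It also follows that intensity cannot give occupancy.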